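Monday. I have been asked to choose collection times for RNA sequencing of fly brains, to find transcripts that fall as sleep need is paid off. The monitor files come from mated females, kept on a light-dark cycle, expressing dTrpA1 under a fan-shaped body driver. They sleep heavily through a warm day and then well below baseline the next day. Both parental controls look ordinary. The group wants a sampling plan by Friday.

The natural move is to collect at the deepest point of the dip and label those brains "low sleep pressure". But that label assumes the extra sleep caused the dip. Many brain drivers also express in the ventral nerve cord, so brain cells could induce sleep while cord cells cause the later loss. I could spend the budget sequencing an unrelated aftereffect. Normal parents, video and arousal tests would not warn me, because none locates the cells.

I need to subtract the cord first.

1. I will confirm that our target cells do not express tsh, then cross the driver to UAS-dTrpA1 and to UAS-dTrpA1 with tsh-Gal80, which represses cord Gal4. I need driver-only and effector-only controls, each with and without Gal80.
2. I will image GFP in brain and cord, with and without Gal80, at identical settings. Unless cord signal disappears and the target stays labelled, the behaviour will be ambiguous.
3. I will run everything together, keeping mated females and our light cycle, through baseline at 22°C, 24 hours at 29°C and at least one full recovery day.
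4. For each phase, I will calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline). I will test directly whether Gal80 changes it, because merely losing significance proves little.

If induction survives and the dip goes, the dip requires tsh-expressing cells, probably in the cord, and our sampling rationale fails. I must check that induction is comparable, since less sleep could also shrink a real rebound. If both survive, homeostasis stays plausible, though unproven. If both go, I cannot credit either to the brain target alone.

Naming a region would also take drivers that share our off-target expression but lack the target, and calling the stillness sleep takes video and arousal tests.

This dissociation has thin support and real rebounds exist, so our own cross must decide. Friday's plan will put it ahead of sequencing.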